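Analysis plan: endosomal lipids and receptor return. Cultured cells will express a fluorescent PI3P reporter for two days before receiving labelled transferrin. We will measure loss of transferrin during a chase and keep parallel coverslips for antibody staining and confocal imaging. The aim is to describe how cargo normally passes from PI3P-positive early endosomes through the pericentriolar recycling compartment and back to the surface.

We will first establish whether reporter-expressing cells still have that compartment. By sequestering PI3P, the reporter can mimic Vps34 inhibition and scatter Rab11a. Transferrin still exits on time, apparently straight from early endosomes, so release kinetics will not qualify cells for analysis. Low brightness will not qualify them either, since weaker expression can also abolish central accumulation.

The primary measurement will be Rab11a position in confocal stacks after 45 minutes of loading, with γ-tubulin marking centrosomes. The juxtanuclear zone will be a 90-degree sector facing the centrosome and extending half a nuclear diameter. Background-corrected signal in this zone, beneath the nucleus and in the remaining periphery will each be divided by the cell total.

These fractions, and three-dimensional Manders overlap of transferrin with Rab11a and Rab5, will be plotted against reporter intensity. Untransfected neighbours, tag alone and a non-binding mutant will define the normal range.

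Evidence for dispersal by probes is mainly qualitative and from one fibroblast line. If no expression level matches our controls, we will describe the route in probe-free cells stained for EEA1.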